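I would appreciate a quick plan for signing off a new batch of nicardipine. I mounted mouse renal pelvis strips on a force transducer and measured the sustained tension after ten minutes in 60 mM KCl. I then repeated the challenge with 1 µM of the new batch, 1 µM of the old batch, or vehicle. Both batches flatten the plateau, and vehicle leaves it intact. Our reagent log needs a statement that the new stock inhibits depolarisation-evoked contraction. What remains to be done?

You only need to quantify the traces you have and complete the log.

Nicardipine results in this tissue need more care when someone uses them to decide which channels drive spontaneous waves. Under those conditions Cav1.3 may be incompletely blocked, and substituting isradipine brings possible T-type effects. Answering that question takes several dihydropyridines over a range of doses, plus a T-type comparator.

Your measurement and your claim both concern sustained depolarisation. High potassium strengthens dihydropyridine block and leaves T-type channels largely inactivated, and you are drawing no inference about spontaneous activity. The standard KCl check is therefore the right test.

For each strip, subtract resting tension from the mean tension over the final minute of each challenge. Calculate percentage inhibition as 100 × (1 − second plateau / first plateau). Do the same for vehicle to show any decline with time, and average strips from the same animal within each treatment. If the new batch matches the old within your usual acceptance range, record that it inhibits KCl-evoked contraction at 1 µM and release it.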